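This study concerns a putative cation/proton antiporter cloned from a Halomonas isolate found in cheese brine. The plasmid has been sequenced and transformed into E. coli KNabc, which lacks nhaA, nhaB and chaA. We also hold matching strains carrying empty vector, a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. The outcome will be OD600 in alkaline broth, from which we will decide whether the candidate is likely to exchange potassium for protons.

A quick run with the customary 87 mM KCl could make an inactive gene look positive, because added potassium lets the host grow at pH 8.0. Compensating with pH 8.5 could make an active gene look negative.

Our primary endpoint will therefore be growth at pH 8.0 without added KCl. Broth will contain 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES–Tris, with no NaCl, KOH or NaOH either. Precultures, grown without KCl at pH 7.0 to OD600 1.0, will be diluted 1:100. We will read after 24 hours at 37 °C to allow for lag.

A valid run requires growth of every strain at pH 7.0, with the positive control growing and both negative controls failing at pH 8.0. Because support for these conditions is limited and ingredients vary, an invalid run will prompt a search for the mildest discriminating pH between 7.5 and 8.5.

A negative candidate will be compared with empty vector again at 87 mM KCl, in case its affinity is low. A positive will require acridine orange dequenching in everted vesicles with sodium-free KCl.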